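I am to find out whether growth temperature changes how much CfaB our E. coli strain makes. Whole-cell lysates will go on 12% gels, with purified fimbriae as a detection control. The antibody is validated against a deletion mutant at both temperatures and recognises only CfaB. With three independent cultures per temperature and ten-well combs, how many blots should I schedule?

My control is clean and my samples are crude, and a molecule's surroundings can change how it travels. Lysate does slow CfaB on such gels, so my bands may sit above the purified one. If I were identifying the protein by position, I could wrongly reject it, and would need the standard mixed into negative lysate from the start.

But the antibody has already settled identity. I am comparing intensities between lysates, and a band counts the same wherever it stops. The purified lane only has to show that detection worked.

One blot will hold everything: six lysates at equal cell equivalents, the purified fimbriae and a ladder. I'll keep the exposure within the linear range and measure each band where it lies.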